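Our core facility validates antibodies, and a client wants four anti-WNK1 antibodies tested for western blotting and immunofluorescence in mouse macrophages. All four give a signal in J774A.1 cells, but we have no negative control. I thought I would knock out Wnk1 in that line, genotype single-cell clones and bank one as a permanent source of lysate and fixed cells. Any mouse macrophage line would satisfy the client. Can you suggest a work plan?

Since the line is your choice, use immortalized macrophages deficient in ASC, or alternatively in NLRP3 or caspase-1. J774A.1 cells have a functional NLRP3 inflammasome. Removing WNK1 promotes the ion loss that activates it, so the cells you want may die while heterozygotes grow out. Those still make WNK1 and could make a specific antibody look nonspecific.

Check that the replacement line releases no IL-1β after LPS and nigericin. Introduce Cas9-GFP and exon 1 guides by lentivirus, deposit single green cells, and expand 30–40 clones. At roughly one null per five clones, you should have several to bank. Establish their genotypes by sequencing, because the antibodies under test cannot certify their own negative control. Then confirm protein loss with an independently validated antibody, running a gradient gel and transferring overnight in the cold. Use a Wnk1-intact sister clone as the positive control.

Applying this to J774A.1 is an extrapolation from limited evidence. To test it, edit one plate alongside and see whether heterozygotes appear without any nulls.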